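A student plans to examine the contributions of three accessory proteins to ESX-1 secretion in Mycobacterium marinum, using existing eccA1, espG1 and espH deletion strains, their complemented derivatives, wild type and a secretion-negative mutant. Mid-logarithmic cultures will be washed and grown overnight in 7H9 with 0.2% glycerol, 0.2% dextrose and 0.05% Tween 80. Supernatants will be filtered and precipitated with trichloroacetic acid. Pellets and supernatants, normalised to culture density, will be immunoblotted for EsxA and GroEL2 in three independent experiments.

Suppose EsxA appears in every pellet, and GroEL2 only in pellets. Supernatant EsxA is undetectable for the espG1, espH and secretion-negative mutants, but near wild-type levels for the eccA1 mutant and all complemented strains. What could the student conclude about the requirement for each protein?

Let's start with what the controls buy us. EsxA in every pellet tells us that each strain makes it, and the absence of supernatant GroEL2 argues against appreciable lysis. The secretion-negative mutant shows that release depends on ESX-1, while complementation ties the espG1 and espH defects to those genes.

Could those two mutants export EsxA but keep it on their surface? Some EsxA does associate with the capsule, and our pellet pools that with the cytoplasm. However, Tween strips much of this layer, and retention would have to be nearly complete to empty the supernatant. Impaired export is likelier, although a blank blot cannot exclude a low residual level.

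Now we come to eccA1, where we would be inferring dispensability from one growth condition. ESX-1 activity is sensitive to the medium, and 7H9 with dextrose differs in carbon and nitrogen supply from Sauton's, the other usual choice for secretion assays. EccA1 is a cytosolic ATPase thought to assist substrate handling, and it is also linked to mycolic acid synthesis. The need for such a helper could readily change with secretory load and envelope composition. Normalising to wild type won't cancel that, because only the mutant lacks the help. Overnight accumulation could also let a slower secretor approach wild-type levels. A severalfold defect in another medium would change our conclusion, and that is quite plausible for this protein.

So we can conclude that EspG1 and EspH are needed for detectable EsxA release under these conditions, and that EccA1 is unnecessary for it in this 7H9 medium. We cannot call EccA1 generally dispensable for ESX-1 secretion, since its requirement may well depend on the medium. We should compare wild type, the eccA1 mutant and its complement side by side in 7H9 and Sauton's, include an earlier harvest, and probe another substrate, such as EspE in surface extracts.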